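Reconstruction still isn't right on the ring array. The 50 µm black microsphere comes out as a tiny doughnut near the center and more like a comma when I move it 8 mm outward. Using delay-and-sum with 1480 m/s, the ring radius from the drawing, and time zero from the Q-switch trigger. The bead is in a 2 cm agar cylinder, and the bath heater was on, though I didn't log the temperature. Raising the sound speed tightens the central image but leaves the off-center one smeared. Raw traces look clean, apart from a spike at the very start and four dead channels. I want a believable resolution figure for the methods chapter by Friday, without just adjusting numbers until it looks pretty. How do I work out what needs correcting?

Your sound speed is probably too low, with a radius or timing error remaining. These compensate for each other at the center, so determine them separately.

1. Measure the bath temperature and look up the speed (about 1509 m/s at 30 °C, 1524 at 37 °C). Dilute agar is close enough to water.
2. Check time zero with a photodiode. The initial spike is a useful stand-in, though it may be Q-switch pickup.
3. Mask that spike and the dead channels, then fit arrival times from several bead positions for the radius and bead coordinates. Patterned residuals suggest element position errors.
4. Freeze the parameters and image a new position.

Remaining tangential smear that grows outward probably reflects element width, a real limitation. Report radial and tangential FWHM at the center and 8 mm, stating the bead size.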